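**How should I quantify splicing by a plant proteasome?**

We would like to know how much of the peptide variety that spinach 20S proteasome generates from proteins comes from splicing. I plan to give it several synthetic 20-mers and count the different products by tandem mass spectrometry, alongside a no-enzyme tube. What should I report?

**Best answer:** Give separate spliced percentages for products containing either substrate end and for internal products. In constitutive 20S digests these run near 50% and 12%, so pooling makes short peptides exaggerate protein splicing. Spinach may differ, but splitting is cheap.

Your no-enzyme tube will miss false splices cut from synthesis impurities. Subtract its products, then also reject junctions found in faulty chains in the undigested stock, and confirm important hits with an independent synthesis. Apply one minimum length to everything left and report both percentages for each 20-mer.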